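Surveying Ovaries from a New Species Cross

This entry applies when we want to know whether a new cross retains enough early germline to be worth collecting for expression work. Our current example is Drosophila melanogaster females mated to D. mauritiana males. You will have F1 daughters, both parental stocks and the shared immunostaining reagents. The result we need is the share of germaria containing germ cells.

1. Find a Vasa antibody that labels germaria in both parental stocks, and base all counts on it. Do not default to the DSHB rat monoclonal. It fails to recognize simulans Vasa, the only form detected through stage 3 in melanogaster–simulans daughters, so their occupied germaria can appear blank. That evidence is narrow, and mauritiana hybrids need their own test.
2. Tune acquisition on F1 germaria, because settings suited to parents or older chambers may lose weak early staining.
3. Add the monoclonal in another color. Of the germaria labeled by the validated antibody, count the fraction it leaves unlabeled. This estimates its miss rate at the stage we score, which a whole-ovary Western cannot do.
4. Examine negative germaria with alpha-spectrin and Traffic jam. Spectrosomes or fusomes reveal germ cells regardless of Vasa expression, and Traffic jam identifies somatic cells.
5. Log occupied germaria over total germaria examined, along with the antibody and which ovaries you included, since both choices affect the figure.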